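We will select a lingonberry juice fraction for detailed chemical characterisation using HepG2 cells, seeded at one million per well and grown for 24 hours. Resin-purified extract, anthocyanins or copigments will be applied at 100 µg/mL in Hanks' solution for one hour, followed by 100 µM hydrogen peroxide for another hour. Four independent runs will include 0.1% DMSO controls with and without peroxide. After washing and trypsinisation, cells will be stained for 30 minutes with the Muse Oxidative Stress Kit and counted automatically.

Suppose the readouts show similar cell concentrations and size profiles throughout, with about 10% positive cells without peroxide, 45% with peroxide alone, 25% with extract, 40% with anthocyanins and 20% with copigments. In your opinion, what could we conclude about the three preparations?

Let's put the window on the board first. Peroxide raises positive cells from 10% to 45%, a gain of 35 points. The extract removes 20 of those, or about 57%, the anthocyanins remove 5, or about 14%, and the copigments remove 25, or about 71%. These describe cells crossing a threshold with a dihydroethidium-based probe, so we shouldn't read them as percentage reductions in oxidant concentration.

Could we be losing the stressed cells during washing? To go from 45% to 20% by selective loss alone, we would have to lose roughly 30% of all cells. Similar concentrations and size profiles argue against that.

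Could the phenolics interfere with the dye? We wash and trypsinise before staining, so little free material remains, and fluorescence is measured cell by cell. The anthocyanins are also the likeliest to absorb the green excitation light, yet they lower the signal least. Optical masking is a poor explanation for the largely colourless copigments doing best.

Then we have the chemistry in Hanks' solution. Phenolics might consume some peroxide outside the cells, although their uncatalysed reaction with it is slow, and they would need to remove a large share within the hour. Anthocyanins also change form and partly degrade near neutral pH, which may contribute to their weak showing. Both points limit what we can say about mechanism, but neither undoes a comparison of activity at physiological pH.

So we can conclude that, at equal mass under these conditions, the copigments suppress the peroxide-induced oxidative signal strongly, the extract does so substantially, and the anthocyanins do little. We should take the copigment fraction forward for characterisation. The extract's intermediate value fits copigments supplying much of its activity, with no need to invoke synergy, although the five-point gaps between copigments and extract, and between anthocyanins and peroxide alone, may be within run-to-run variation.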